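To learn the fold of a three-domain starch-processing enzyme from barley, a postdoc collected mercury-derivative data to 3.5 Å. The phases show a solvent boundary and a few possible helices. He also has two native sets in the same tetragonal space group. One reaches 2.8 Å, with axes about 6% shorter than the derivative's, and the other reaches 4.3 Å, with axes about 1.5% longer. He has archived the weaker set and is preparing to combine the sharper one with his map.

The archived set is the better first partner. Shrinkage of 6% can mean that the domains have moved, so one rigid operator would average density that does not match, and his phases are too weak to define separate operators. He should run cross-crystal averaging with the 4.3 Å data, refining from a near-identity operator. He should then cut out each domain's improved density and place it separately in the 2.8 Å data by molecular replacement. Evidence for this order is thin, so he should check that connectivity actually improves.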